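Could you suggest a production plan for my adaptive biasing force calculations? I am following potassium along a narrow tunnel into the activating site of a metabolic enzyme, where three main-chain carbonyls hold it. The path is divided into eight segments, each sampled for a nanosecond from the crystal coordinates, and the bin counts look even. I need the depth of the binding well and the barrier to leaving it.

First plot side-chain torsions for all site residues, especially those three. Even an outward-facing side chain can reposition its carbonyl, and rare flips leave your mean forces averaged over arbitrary rotamer mixtures. That can flatten a real well despite even counts.

If a torsion is slow, repeat the entire path once per rotamer, restraining it identically in every segment. Integrate and report each profile separately, since their zeros are unrelated. Then calculate the torsion's free-energy profile with potassium held bound and with it absent. Binding should favor whichever rotamer deepens the well.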